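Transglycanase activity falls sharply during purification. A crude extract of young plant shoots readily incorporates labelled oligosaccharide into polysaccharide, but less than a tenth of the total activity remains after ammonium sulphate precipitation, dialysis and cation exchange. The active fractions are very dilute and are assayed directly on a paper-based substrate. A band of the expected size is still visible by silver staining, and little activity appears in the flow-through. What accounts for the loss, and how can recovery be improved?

The likeliest cause is that dilute, purified enzyme sticks to tubes and paper once the protective bulk protein has gone. Reassay with 0.5 to 1 mg/ml BSA. If activity returns, include it routinely, and collect into low-binding tubes containing BSA or, if purity matters, 0.05% Triton X-100.

If not, add back boiled crude extract, with an extract-only blank. Recovery suggests a lost activator, such as salts or acidic polymers. Also desalt a sample, since elution salt may affect the assay.

Otherwise, the enzyme was discarded or inactivated, and a silver band cannot exclude either. Measure total activity at every step, including the ammonium sulphate supernatant, any dialysis precipitate and a 1 M NaCl column wash. Work cold, and replace dialysis with rapid desalting, as these enzymes can bind cellulose membranes.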